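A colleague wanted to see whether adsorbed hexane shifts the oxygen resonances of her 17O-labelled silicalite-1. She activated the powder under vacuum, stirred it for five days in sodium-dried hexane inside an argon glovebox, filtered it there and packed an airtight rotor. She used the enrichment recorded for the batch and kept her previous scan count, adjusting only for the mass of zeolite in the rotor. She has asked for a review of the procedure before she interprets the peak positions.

The procedure is sound. Several days of stirring would be a concern in liquid water, which swaps oxygen with even hydrophobic, apparently silanol-free silica frameworks. A week of that could remove about a third of this zeolite's label while barely altering its diffraction pattern. Her liquid was dry hexane, however, which contains no oxygen to exchange, and the powder was handled under argon. The recorded enrichment still applies, and her scan count is reasonable. She can go ahead and compare the peak positions with those of the empty zeolite, using the same shift reference.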